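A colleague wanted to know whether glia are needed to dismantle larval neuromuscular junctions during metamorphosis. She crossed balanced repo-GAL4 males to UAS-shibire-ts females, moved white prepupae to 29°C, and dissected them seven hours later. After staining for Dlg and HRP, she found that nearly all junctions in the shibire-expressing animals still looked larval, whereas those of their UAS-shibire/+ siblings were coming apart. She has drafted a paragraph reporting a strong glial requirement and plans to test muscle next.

Cross repo-GAL4 to the background strain and score those offspring before drawing a conclusion or starting on muscle. With no shibire present, this driver can leave roughly half to two-thirds of junctions postsynaptically arrested under these conditions. Her control siblings lack the driver, so their normal appearance cannot separate its effect from that of shibire. Most of her phenotype could come from the driver stock.

The repeat should go as follows.

1. Start driver × UAS-shibire, driver × background and UAS-shibire × background together. If space is tight, the muscle experiment should wait.
2. Begin testing a second glial driver, such as Gliotactin-GAL4, on its own, since it needs a baseline too.
3. Rear everything at 18°C and move white prepupae to 29°C together.
4. At 7 h, examine muscle 4 in segment A3. Record postsynaptic arrest when Dlg continuously surrounds boutons without filopodia, and presynaptic arrest when HRP shows at least two distinct, linked boutons. Keep separate tallies, because UAS-only animals can show some presynaptic arrest.
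5. Subtract the higher control proportion from the experimental proportion. Obtain a confidence interval by resampling whole animals. This excess is not the fraction of dismantling that glia perform.
6. If the driver baseline is high, backcross or switch drivers. Extra dissections cannot create room for a larger effect.
7. Look for agreement from an independent driver with a low baseline, and check developmental landmarks for a general delay.

Any imaging of glial processes belongs at 2-5 h, before most have withdrawn. They can also linger in driver-only animals, so their persistence would not prove that shibire acted.

The evidence for this baseline comes from one laboratory, and its cause is unknown, so she must measure her own. If it is near zero, her original comparison stands, although it would not show that glia engulf the junction.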